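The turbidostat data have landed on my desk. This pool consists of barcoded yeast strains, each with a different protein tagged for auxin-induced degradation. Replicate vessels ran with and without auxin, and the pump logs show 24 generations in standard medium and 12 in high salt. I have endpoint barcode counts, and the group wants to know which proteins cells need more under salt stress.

I need to put the strains' doublings on a common scale before calling anything salt-specific. Degron pools compete just as guide libraries do, and a barcode that stops falling early will look twice as costly in salt once I divide by generations. Agreement between vessels won't expose that.

I'll plot standard against salt log2 fold changes, keeping simple scaling only for a straight line of slope two. Failing that, each well-covered barcode gets n = m + log2((x + 0.5)/b), with m from the pump logs, x its counts per million with auxin, and b its medium's average without auxin. All auxin vessels enter one matrix for limma's normalizeBetweenArrays(N, method="cyclicloess"). The output, n*, goes back through b × 2^(n* − m), rescaling to original depth and rounding. My no-auxin counts stay untouched.

Then I'll replot and test DESeq2's ~ condition * exposure interaction. If the slope has become one, exposure is just auxin status. If it is two, I'll use generations under auxin.

I know of no validation for degrons, and a general salt effect could vanish, so my best candidates get their own growth curves.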